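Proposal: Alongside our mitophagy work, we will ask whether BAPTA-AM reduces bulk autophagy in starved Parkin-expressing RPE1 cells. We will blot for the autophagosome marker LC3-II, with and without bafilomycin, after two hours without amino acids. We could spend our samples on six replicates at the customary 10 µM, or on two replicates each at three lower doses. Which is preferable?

Review: A single conventional dose of a blocker makes me ask what else it stops, because a neighbouring process can contribute to the outcome and have its share misassigned. With this chelator, 10 µM can suppress general autophagic flux, so a block of mitochondrial clearance doesn't establish a calcium requirement specific to mitophagy. Such experiments need a dose that spares flux.

That confusion arises only when general autophagy is the bystander. Here it is the subject, and suppressing it is the very effect being sought. Take the six replicates at 10 µM. Normalise for loading, subtract LC3-II without bafilomycin from LC3-II with it, and compare that difference with vehicle.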